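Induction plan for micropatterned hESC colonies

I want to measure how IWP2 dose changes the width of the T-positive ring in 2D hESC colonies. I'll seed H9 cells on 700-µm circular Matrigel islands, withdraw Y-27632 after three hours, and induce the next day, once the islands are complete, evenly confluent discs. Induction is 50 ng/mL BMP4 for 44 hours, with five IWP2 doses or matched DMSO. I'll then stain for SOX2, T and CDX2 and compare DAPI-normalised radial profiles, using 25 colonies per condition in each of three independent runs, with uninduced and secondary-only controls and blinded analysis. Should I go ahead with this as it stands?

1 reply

The first thing I'd ask is whether IWP2 can reach the step that makes your ring. It blocks Porcupine, so it stops new Wnt secretion but leaves already released ligand alone. That would matter if you were supplying Wnt or CHIR. With BMP4 alone, T depends on Wnt that the cells make over the hours after induction, so inhibitor present through that period should have a real handle on it.

Could something else shift the ring and pass for a dose effect? Density is the strongest candidate, because tight packing restricts BMP receptor access in the centre, and gaps let the response spread inward. Lingering ROCK inhibition could also disturb the epithelium. But you withdraw Y-27632 after three hours and induce only complete, evenly confluent discs the next day. With matched DMSO and three independent runs, the remaining variation has little reason to track dose.

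Geometry could defeat a width measurement if the T domain ran into the middle, as it can on small islands. At 700 µm and 44 hours with 50 ng/mL BMP4, there should be room and time for a CDX2 edge, a T ring and a SOX2 centre. Those flanking markers will help distinguish a ring that narrows from one that moves. If T disappears at the top doses, that is simply the end of your response curve.

Finally, cells tend to pile up around the T domain, and blocking Wnt may flatten that ridge, so raw fluorescence could confuse fewer nuclei with less T per nucleus. DAPI normalisation largely handles this, while your uninduced and secondary-only controls establish the floor. Full radial profiles also let you see peak height separately from width, and 25 colonies should average out local irregularities within each run.

Yes, go ahead as written. I'm confident that this design can show how ring width changes with IWP2 dose, and I see nothing that justifies extra work.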